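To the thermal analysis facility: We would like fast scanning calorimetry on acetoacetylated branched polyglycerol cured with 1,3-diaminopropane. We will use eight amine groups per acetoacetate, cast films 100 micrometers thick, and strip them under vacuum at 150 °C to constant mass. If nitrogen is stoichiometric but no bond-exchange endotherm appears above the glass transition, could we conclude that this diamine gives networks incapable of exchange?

Reply: Leftover free diamine is the usual concern, but stripping such thin films to constant mass makes that unlikely.

We are more concerned that a whole material would be judged from its most heavily forced preparation. Past a certain point, forcing a transformation can diminish the very function being sought. Lung organoids pushed hard to differentiate show strong markers yet can yield few intact cells, for reasons nobody knows.

Your heavy feed is the push, and the nitrogen figure could offer similar false comfort. Expect a lowered glass transition temperature (Tg) and a missing exchange signal, which you would wrongly blame on the diamine at every ratio.

When diaminopropane is abundant, much of it binds through just one end. Spectra and calculations suggest that the other end then adds to the same enamine, making a six-membered aminal that survives stripping and connects no chains. Unlike the plateau with longer diamines, Tg peaks around 1.2 and then drops, with nitrogen still near stoichiometric.

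Please also send a film at 2.4, where exchange should remain detectable, another at 1.2, where Tg should be near its peak, and a long-diamine control. Compare their swelling and infrared spectra. An ester band returning at 1739 cm⁻¹ at high feed, together with one near 1238 cm⁻¹, would support the aminal.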